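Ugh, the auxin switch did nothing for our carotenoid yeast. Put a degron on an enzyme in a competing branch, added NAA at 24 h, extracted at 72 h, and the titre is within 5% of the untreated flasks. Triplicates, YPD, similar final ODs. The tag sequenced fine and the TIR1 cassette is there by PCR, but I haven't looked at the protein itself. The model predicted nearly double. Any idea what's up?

My first suspicion is that the enzyme wasn't depleted, or didn't stay depleted. By 24 h in YPD the glucose is gone, and TIR1 expression from a promoter such as ADH1 may have dropped. PCR also doesn't show that TIR1 works.

Blot the target just before NAA and at 1, 4, 24 and 48 h afterwards, with untreated controls and a log-phase culture given 0.5 to 1 mM NAA. If you have no epitope or antibody, add a small tag.

Depletion only in log phase points to timing, so add NAA earlier or drive TIR1 from a promoter that stays active after glucose runs out. No depletion in either means checking TIR1 protein, trying fresh NAA and making sure the degron faces the cytosol. If the enzyme is already scarce before NAA, leaky degradation may have given both sets of flasks the benefit. Compare titre with the untagged parent, and switch to OsTIR1(F74G) with about 1 µM 5-Ph-IAA. To keep using NAA, try a moderately expressed Skp1-TIR1 fusion and recheck the baseline. In budding yeast it tends to leak less than plain TIR1, and its slower depletion matters little over 48 h.

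If depletion is good, either most carotenoid was made before it mattered or that branch isn't limiting. Measure titre at 24, 48 and 72 h, and try induction at 8 and 16 h. Accumulating precursors, such as farnesol or phytoene, would suggest a downstream bottleneck that the model missed.

Should the degron stay stubborn, the glucose-dependent HXT1 promoter is a well-established fallback, particularly for ERG9.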